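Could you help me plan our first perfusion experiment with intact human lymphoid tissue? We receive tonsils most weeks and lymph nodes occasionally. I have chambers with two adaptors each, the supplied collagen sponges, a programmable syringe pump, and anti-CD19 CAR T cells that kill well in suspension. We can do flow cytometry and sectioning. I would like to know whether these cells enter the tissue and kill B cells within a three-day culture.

Your most important choice is the mount. Replace the sponges with 0.5% agarose. Lymphocytes escape from a sponge sandwich, probably because little anchors them, and the tissue loses viability. You would be losing your targets before treatment began.

1. Cut four 3 mm cubes per chamber. Use matched fresh pieces to measure cell number, viability and subset frequencies.
2. Embed the four cubes in 300 µL of 0.5% agarose at 40 °C and allow it to set.
3. Seat the gel between the adaptors and add 10 mL of medium.
4. Alternately infuse and withdraw 3 mL at 1 mL/min, with five-second pauses. Keep the pump running, as static culture tends to do worse.
5. Calculate a 1:1 dose as total tissue cells × B cell fraction. Eight million cells with 40% B cells need 3.2 million T cells. Use your own counts, because tonsil is often richer in B cells than node.
6. After 24 hours, add CFSE-labeled CAR T cells to the medium. Give a matched chamber equally many labeled untransduced cells. Leave the gel intact, because CAR T cells reach the tissue despite its small pores, although their route is unknown.
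7. Harvest 48 hours later. Dissociate two cubes for flow cytometry with Annexin V, DAPI and lineage markers, and section the other two.
8. Count cells in the medium. Retention is tissue cells ÷ (tissue cells + medium cells), excluding labeled cells. Normalize viability and subsets to that donor's fresh values.
9. Judge killing by live B cells relative to the untransduced control. Confirm entry in sections, because cytometry includes cells stuck to the surface.

Expect infiltrating cells to be a percent or two at best, with measurable B cell depletion nonetheless. Tonsil survives less well than node, and natural killer cells may decline. The evidence comes from one laboratory, so pilot both mounts on one donor's tissue first.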